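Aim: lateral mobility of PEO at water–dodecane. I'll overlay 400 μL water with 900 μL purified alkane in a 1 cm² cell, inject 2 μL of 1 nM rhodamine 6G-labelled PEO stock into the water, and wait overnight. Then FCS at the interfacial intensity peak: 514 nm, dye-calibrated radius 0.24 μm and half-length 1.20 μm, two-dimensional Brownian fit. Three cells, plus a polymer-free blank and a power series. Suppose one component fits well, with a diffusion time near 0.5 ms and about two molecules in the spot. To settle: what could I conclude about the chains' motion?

My first question is whether those two molecules are really at the interface, since the focus reaches over a micrometre into each liquid. The injection supplies 2 fmol, or about 1.2 billion chains. If all stayed in the water, the concentration would be 5 pM. The effective focal volume is roughly 0.4 fL, only half of it aqueous, so it would hold about 0.0006 molecules on average. PEO is essentially insoluble in dodecane, so that side adds even less. Bulk polymer would need to be hundreds of times more concentrated to matter.

If instead the chains adsorb over 1 cm², I get about 12 per square micrometre. The effective spot area is 0.18 μm², which predicts about two molecules, just as observed. That agreement is approximate, given background and pipetting errors, but it supports adsorption of much of the polymer and argues against substantial aggregation. It also puts the chains roughly 300 nm apart, far beyond their own size.

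I also wonder about using a radius calibrated in dye solution at a boundary between different refractive indices. An error in radius is doubled in the coefficient, but focusing through the water onto a flat interface with this modest index step should distort the spot only slightly. Bleaching could shorten the apparent transit, which the power series will reveal if it occurs.

I would conclude that the labelled chains move as dilute, interface-bound molecules, consistent with simple two-dimensional Brownian diffusion on this scale. The coefficient is the squared radius divided by four times the diffusion time, or 0.0576 μm² divided by 0.002 s, giving about 29 μm²/s (2.9 × 10⁻⁷ cm²/s). That describes motion over a few hundred nanometres and about half a millisecond, with negligible contribution from polymer in the bulk.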